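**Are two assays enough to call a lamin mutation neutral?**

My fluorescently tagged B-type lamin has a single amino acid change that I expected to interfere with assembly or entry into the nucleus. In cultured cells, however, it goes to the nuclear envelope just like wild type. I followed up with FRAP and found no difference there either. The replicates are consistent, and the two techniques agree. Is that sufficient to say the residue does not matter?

No, because those techniques have a common blind spot. Your lamin is farnesylated at its C-terminal CaaX motif, and membrane attachment can supply both envelope localization and low mobility when polymerization is poor. More replicates will not resolve that.

**The decisive experiment is to block farnesylation in both the mutant and the wild type.** Swap the CaaX cysteine for serine in each, and keep your two existing plasmids in the experiment. Use a single cell line and match expression. Make one comparison within the farnesylated pair and another within the blocked pair. Comparing across pairs would confuse your mutation with the weaker rim targeting caused by anchor loss.

Image at 24 and 48 hours so that the proteins have time to accumulate. Sort around 200 cells per construct into nuclear (at least 75% of signal in the nucleus), cytoplasmic (at least 75% in the cytoplasm) and mixed.

Redo FRAP with a free fluorescent protein control, keeping rim, nucleoplasmic and cytoplasmic measurements apart. Work out (plateau − postbleach)/(prebleach − postbleach) for the mobile fraction. For a round bleach spot, D ≈ w²/(4t), using its radius w and the half-time t.

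Back this up with purified protein. Leave it for an hour at 0.1 mg/ml in physiological buffer, spin for 20 minutes at 12,000 g, and see how much stays soluble relative to wild type and a known nonpolymerizing mutant. Sedimentation alone does not prove that filaments formed.

A difference seen only in the blocked pair points to a defect that the anchor covers up. Cytoplasmic buildup will not tell you whether import or retention failed, and native lamins can still rescue either pair.

This advice rests on little evidence, all from a fly lamin, so your mutant may really be fine. Until you have checked, claim only that the farnesylated form showed no detectable difference and that anchoring might hide one.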